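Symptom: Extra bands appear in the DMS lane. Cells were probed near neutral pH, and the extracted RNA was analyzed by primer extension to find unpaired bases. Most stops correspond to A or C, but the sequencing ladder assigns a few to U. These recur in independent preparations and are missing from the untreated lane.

Possible cause: The positions may be pseudouridines, which a ladder cannot distinguish from U. Reports of their greater DMS reactivity are inconsistent, so verify each one.

Remedy: Display the bands separately in the profile. Deleting them loses information, and calling them odd folding is premature. React a denatured, DMS-free sample with CMCT, then remove the adducts from ordinary G and U in carbonate buffer (pH 10.4, 37 °C, four hours). Extend the primer with a minus-CMCT sample alongside. A surviving stop that requires CMCT supports pseudouridine. If none appears, consider the local environment.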